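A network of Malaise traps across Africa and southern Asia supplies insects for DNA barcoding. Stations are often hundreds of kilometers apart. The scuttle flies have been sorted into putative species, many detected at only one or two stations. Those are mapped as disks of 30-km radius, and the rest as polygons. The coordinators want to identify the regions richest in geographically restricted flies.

A quick map of summed inverse range areas would present the trap stations themselves as hotspots. The reason follows from how detections arise.

Suppose a fly occupies 80,000 km², but only one trap catches it. Its mapped area A is 2,827 km². Its weight, 1/A, is then 28 times too large, and all of it lands around that trap. Every other fly caught only there adds to the spike.

Now add a constant to each area. The inflation becomes (80,000 + c)/(2,827 + c). Setting c to one disk leaves about 15. The inflation becomes modest only when c approaches the plausible true range, and at 60,000 km², roughly twenty disks, it is 2.2.

So begin by summing **1/(A + 60,000 km²)** over all species in each equal-area cell. That constant has not been validated against true ranges, so also try 0, 5,000, 15,000, 30,000 and 120,000. Keep the lowest that mostly dissolves the station-sized spots while preserving independently known small centers. Excessive damping merely counts species. Finally, compare surviving peaks with smoothed record density, since some bias will remain.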